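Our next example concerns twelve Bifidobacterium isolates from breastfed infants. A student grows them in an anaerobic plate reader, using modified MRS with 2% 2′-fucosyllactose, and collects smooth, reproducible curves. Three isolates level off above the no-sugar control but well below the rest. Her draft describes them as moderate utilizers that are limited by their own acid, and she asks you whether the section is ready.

Ask her what would happen with a third as much sugar. If a simple acid ceiling sets the yield, she should get the same density or less. But she might get considerably more. On this substrate, biomass can crest well below 2%, and the customary dose can hide almost half of it.

So she needs another plate. She should give those three isolates and a known utilizer 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, alongside lactose and sugar-free wells. Inoculum and medium strength stay constant. She records three biological replicates for roughly 72 hours, allowing time for a second growth phase.

Then she plots final OD, minus the blank, against dose and repeats the best condition on another occasion. One minus the ratio of the 2% reading to the peak tells her how much she missed. Her revision reports both values with their concentrations and says whether "moderate" survives.

It may survive, since we don't know how common this decline is or what causes it. Before discussing acid, though, she should measure starting and final pH and residual sugar.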